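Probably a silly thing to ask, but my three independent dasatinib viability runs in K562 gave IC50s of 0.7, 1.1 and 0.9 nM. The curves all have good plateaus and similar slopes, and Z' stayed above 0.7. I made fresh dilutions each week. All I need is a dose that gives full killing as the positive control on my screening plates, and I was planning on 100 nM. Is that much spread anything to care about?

No, that's very good agreement. Your IC50s average 0.9 nM and span less than twofold, while two- to threefold variation between independent cell assays is routine. The potency is also about what you'd expect for dasatinib in K562.

Go ahead with 100 nM. It's roughly a hundred times your IC50, so shifts of this size will leave it firmly on the bottom plateau. Keep the seeding density and incubation time the same as in those runs, and you should get the same window.

For a 384-well plate, 16 positive and 16 vehicle wells are plenty, or about eight of each in a 96-well plate. Match the DMSO to your compound wells, normalize each plate to its own controls, and use a Z' of 0.5 or better as the pass mark. Single-use aliquots of 100 µM in DMSO are convenient, since a 1:1,000 dilution gives your dose at 0.1% DMSO and one batch can cover the whole screen.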